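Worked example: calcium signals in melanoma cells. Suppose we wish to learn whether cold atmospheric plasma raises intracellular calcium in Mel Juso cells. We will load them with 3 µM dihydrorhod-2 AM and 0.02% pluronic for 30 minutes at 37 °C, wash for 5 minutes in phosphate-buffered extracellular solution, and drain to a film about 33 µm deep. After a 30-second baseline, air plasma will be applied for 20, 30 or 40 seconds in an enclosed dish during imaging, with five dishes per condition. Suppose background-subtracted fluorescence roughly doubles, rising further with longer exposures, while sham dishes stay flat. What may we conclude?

The important detail is the prefix "dihydro". Dihydrorhod-2 is the reduced, essentially non-fluorescent form of rhod-2. It becomes a working calcium indicator only after its esters are cleaved and it is oxidised. Brightness therefore depends both on calcium and on how much dye has been oxidised.

Could the plasma alter the dye enough to matter? Air plasma produces ozone, hydrogen peroxide, nitrogen oxides and shorter-lived oxidants. A small molecule diffuses through 33 µm of water in roughly a second, so the film offers little protection from the longer-lived species during a 20–40 second exposure. After such a brief loading and wash, a substantial pool of reduced dye is likely to remain. If, for illustration, a fifth were oxidised at baseline, oxidising another fifth would double the fluorescence with no change in calcium. Bleaching would push the signal down, but oxidation pushes it in exactly the direction observed.

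The controls do not separate these explanations. Sham dishes receive no oxidants, longer exposures deliver more of them, and five dishes would reproduce the artefact as faithfully as a real response. Background subtraction cannot remove newly fluorescent dye inside cells, and a single-wavelength measurement cannot correct for it.

We should repeat the experiment with fura-2, which needs no oxidative activation and whose 340/380 nm ratio largely cancels changes in the amount of dye. A true calcium rise should increase the 340 nm signal while lowering the 380 nm signal. Exposing cell-free fura-2 salt at fixed calcium would check for direct damage, and loading cells with BAPTA-AM in calcium-free solution should suppress a real response.

For now, we may conclude only that plasma increases the probe's fluorescence in an exposure-dependent way. Calcium may well rise, but this experiment cannot distinguish that from oxidation of the dye.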